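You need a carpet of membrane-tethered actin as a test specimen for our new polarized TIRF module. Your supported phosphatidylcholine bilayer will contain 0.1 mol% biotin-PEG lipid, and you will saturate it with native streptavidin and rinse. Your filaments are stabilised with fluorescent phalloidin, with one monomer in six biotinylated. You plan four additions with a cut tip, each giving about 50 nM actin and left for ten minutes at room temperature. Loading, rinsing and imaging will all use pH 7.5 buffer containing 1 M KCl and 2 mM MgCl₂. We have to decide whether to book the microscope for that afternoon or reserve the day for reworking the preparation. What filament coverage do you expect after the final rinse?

At 0.1 mol%, the upper leaflet carries roughly 1,400 biotins per square micrometre, enough to hold several hundred streptavidins or more. Each micrometre of filament carries about sixty biotins, so an arriving filament should find many anchors, especially on a fluid bilayer.

The 1 M KCl makes me pause, because it would weaken any attachment that relied on charge. Biotin binding does not, and should survive it well. The salt also screens repulsion between negatively charged actin, mildly negative streptavidin and filaments already bound, which should help landing and packing. High salt can destabilise bare actin, but phalloidin counters that, as it does depolymerisation on dilution to 50 nM. Magnesium can bundle filaments, though I would not expect that at 2 mM against so much potassium.

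Streptavidin can crosslink actin in solution, but the rinse removes the excess beforehand. Being tetravalent, it should retain outward-facing sites after binding the lipid. Stray biotinylated monomers could occupy some of those, although stabilisation should keep that pool small, and each filament needs only a few anchors. The PEG spacer can repel protein when dense, but here it is far too sparse to form a brush.

Pipetting shears filaments as it delivers them, which the cut tip limits. In ten minutes, diffusion should bring down filaments from the nearest ten or twenty micrometres. At 50 nM, that supplies around one micrometre of filament per square micrometre per addition. Rinsing may align them somewhat, which matters for interpreting polarization, but should remove few with multiple tethers.

I expect a continuous-looking carpet after the final rinse, with a few micrometres of filament per square micrometre. That occupies only a few percent of the physical area, but leaves gaps near the optical resolution limit. I would book the microscope for that afternoon and keep the bilayer submerged through every exchange. I am fairly confident of a usable carpet, and less sure of its exact density.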